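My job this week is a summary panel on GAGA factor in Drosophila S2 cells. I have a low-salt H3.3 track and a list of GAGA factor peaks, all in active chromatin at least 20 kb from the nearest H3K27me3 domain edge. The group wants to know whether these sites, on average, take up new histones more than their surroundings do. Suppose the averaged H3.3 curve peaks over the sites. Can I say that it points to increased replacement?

I can, given which sites these are. The shortcut fails in S2 cells at dCTCF-bound H3K27me3 boundaries and several other boundary classes, where average low-salt H3.3 peaks but metabolic labeling of new histones dips. If my list held those edges, I would report only enrichment and turn to S2 labeling, with nucleosome density next to it, for turnover.

My list holds GAGA factor sites, far from any edge. At GAGA factor sites in these cells, H3.3 and labeling rise together, both at boundaries and away from them. I am also using the low-salt assay and asking only about the direction of an average, so H3.3 is a reasonable guide.

I'll center windows on the binding summits, include flanks on both sides, average the H3.3 track and compare the center with the flanks. The axis will read "low-salt H3.3 enrichment," since that is the quantity measured.

If the peak is there, my caption will say that it is consistent with increased histone replacement at these sites, and I'll send the panel on without an extra experiment.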